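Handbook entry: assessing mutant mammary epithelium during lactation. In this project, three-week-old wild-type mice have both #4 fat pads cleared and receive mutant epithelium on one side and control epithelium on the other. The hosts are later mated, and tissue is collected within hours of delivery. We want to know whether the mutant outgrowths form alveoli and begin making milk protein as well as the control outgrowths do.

When poor pup growth is being traced to a dam's glands, #3 must be examined alongside #4, because positions can regress independently. Here the mutant tissue exists only in a #4 fat pad, and the question concerns that outgrowth. The usual #4 collection is sufficient.

1. Photograph and remove both grafted glands, recording which side received which epithelium. The opposite side provides a control exposed to the same hormones.
2. Confirm that each graft took, because an empty fat pad says nothing about differentiation.
3. Keep the interval after delivery short and consistent. Outgrowths have no connection to the teat, so retained milk soon causes involution regardless of genotype.
4. Fix part of each outgrowth and freeze the remainder, so that histology and protein measurements describe the same graft.
5. Measure alveolar abundance, pSTAT5 and β-casein, processing each pair together to limit batch differences.
6. Analyze mutant and control values as pairs, using the host as the replicate, since fields from one gland are not independent. Report the result as a property of the transplanted epithelium.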